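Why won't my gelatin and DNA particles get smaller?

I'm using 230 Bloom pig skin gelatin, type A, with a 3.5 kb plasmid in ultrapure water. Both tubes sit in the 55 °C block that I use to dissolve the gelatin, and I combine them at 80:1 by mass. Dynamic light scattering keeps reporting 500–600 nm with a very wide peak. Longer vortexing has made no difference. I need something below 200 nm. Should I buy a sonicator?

Those readings come from complexes that form when positively charged gelatin meets negatively charged DNA, so they reflect the conditions at the moment of mixing. At 55 °C, the complexes come out around twice as large and much more varied than at 37 °C. Loss of gelatin's helices may be responsible, though that is only a hypothesis. Skip the sonicator, which could shear your plasmid.

Once the gelatin has dissolved, move both tubes to 37 °C and wait until the liquids reach that temperature. Add one volume of 100 µg/mL DNA to one volume of gelatin (8 mg/mL for your ratio), then vortex flat out for 60 seconds.

After that, try ratios across 20:1 to 100:1 and read size and zeta potential for each. Keep one just off neutral, at 150–200 nm with polydispersity near 0.2. Don't guess between good ratios, since neutral mixtures aggregate.

If the particles must survive medium, your hot block becomes useful afterward. Run four cycles of 30 minutes at 55 °C and 5 minutes in ice water, and check survival against an untreated portion.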